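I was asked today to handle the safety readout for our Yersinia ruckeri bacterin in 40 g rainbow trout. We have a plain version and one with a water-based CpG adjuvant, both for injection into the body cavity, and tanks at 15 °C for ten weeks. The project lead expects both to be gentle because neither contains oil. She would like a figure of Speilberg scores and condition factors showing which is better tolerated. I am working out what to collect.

A Speilberg score arises when someone opens a fish and judges mainly how firmly and widely its organs adhere. Pigment contributes only at grades 5–6. A trout with spotted fat and free organs therefore scores low, and plain bacterin may leave something like half the fish spotted early on. A CpG formulation can also fill the belly with fluid while scores stay low. The requested figure could miss both.

I need five groups: uninjected, buffer, plain bacterin, bacterin with CpG and an oil-adjuvanted reference. Buffer will tell me how much pigment comes from injecting at all. I will sample at three and ten weeks, since swelling and bacterin spots may recede while pigment from oil builds. Those expectations rest on little evidence, so I will check them in our fish with the group labels hidden.

For each fish, my order will be as follows.

1. I weigh it, measure it and record distension while it is intact.
2. I cut along the belly, sparing the injection site, and enter fluid and leftover vaccine separately.
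3. I assign the Speilberg score, then rate pigment and adhesions independently as 0 (none), 1 (single), 2 (moderate) or 3 (extensive). This matters most, and I must inspect the fat below the needle's entry.
4. Whatever its appearance, I fix that site with its fat, plus heart, liver, spleen and anterior kidney.
5. I request hematoxylin and eosin for inflammation and necrosis, and martius scarlet blue for fibrin. Red deposits within vessels suggest thrombosis without proving that vaccination caused it.

Concurrent controls will set the background timing, location and frequency of fibrin, Mott cells, melanomacrophages and liver vacuolation. Within each week, I will compare each score by Kruskal–Wallis followed by Dunn's tests, and give affected/examined counts for everything.

Condition factor, 100 × weight (g) / fork length (cm)³, goes beside the fluid counts. Otherwise I might present our most swollen group as our best nourished.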